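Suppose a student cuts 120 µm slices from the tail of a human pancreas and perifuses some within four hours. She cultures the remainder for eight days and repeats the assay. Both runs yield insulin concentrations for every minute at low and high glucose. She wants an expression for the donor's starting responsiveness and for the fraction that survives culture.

Divide each fraction's insulin by mean basal insulin, and let A(t) be the area under that curve during high glucose on day t.

Every measurement reflects both the tissue's capacity, C(t), and its temporary suppression by cutting. As a simple model, write A(t) = C(t) × r(t), where r approaches 1 with recovery. By day eight, suppression should have passed, giving:

A(8)/A(0) ≈ [C(8)/C(0)] / r(0).

Because r(0) is below 1, her ratio exaggerates survival. Hours of washout do not appear to bring r to 1, and no established value of r(0) lets her correct for it.

She must therefore measure once suppression has eased but before much capacity is lost. She should rest slices for about 24 hours, take A(1) as the baseline and report A(8)/A(1) within each donor. Since hypoxia could reduce C itself, the rest belongs on gas-permeable dishes.

Evidence is sparse, and r(1) may still fall short of 1. Testing adjacent slices on days zero, one and two would show whether the response levels off.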